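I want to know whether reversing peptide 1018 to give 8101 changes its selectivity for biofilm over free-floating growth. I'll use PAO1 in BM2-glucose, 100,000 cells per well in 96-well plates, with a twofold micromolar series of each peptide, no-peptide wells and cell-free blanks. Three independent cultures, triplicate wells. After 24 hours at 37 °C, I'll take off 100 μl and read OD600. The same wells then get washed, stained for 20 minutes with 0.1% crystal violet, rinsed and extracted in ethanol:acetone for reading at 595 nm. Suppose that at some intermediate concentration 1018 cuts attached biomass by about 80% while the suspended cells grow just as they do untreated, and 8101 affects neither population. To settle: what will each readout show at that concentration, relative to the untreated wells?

The cells in each well end up suspended, attached or discarded in the washes. Those prevented from attaching could join the suspension and raise its OD600. For that to matter, the untreated biofilm would need to hold a sizeable share of the total biomass. It is usually the minority in such wells, and the supposition already fixes suspended growth as unchanged. Withdrawing 100 μl may miss some settled clumps, but it should sample comparable suspensions similarly.

The peptide could also contribute signal. Cationic, hydrophobic peptides can aggregate in phosphate-rich medium such as BM2 or coat the plastic. At micromolar concentrations, however, there is only roughly a few micrograms per well or less, which should scatter little light beside a grown culture. Crystal violet is itself cationic, so the peptide is a poor binding site for it.

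The attached material then passes through washing, staining and extraction. Loose cells are lost, and the dye reports matrix and dead cells along with living ones. This matters for viability claims, but the quantity here is attached biomass. Dye retained by bare plastic is removed by blank subtraction, and dense extracts can be diluted into the linear range.

The readouts should therefore follow the supposed biology. With 1018, blank-corrected OD600 will be about 100% of untreated and crystal violet absorbance about 20%. With 8101, both will be about 100%. This would show that reversal removes the selective antibiofilm effect at that concentration, while the full series will show whether 8101 has lost selectivity or is simply less potent.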